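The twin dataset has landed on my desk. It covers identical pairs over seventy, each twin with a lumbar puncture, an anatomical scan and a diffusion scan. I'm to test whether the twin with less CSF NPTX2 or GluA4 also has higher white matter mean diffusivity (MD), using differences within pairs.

These numbers come from protein dissolved in fluid and from voxels that can include that fluid. The twin with larger ventricles may therefore show both diluted protein and inflated MD, despite pairing, anisotropy thresholds or white matter volume adjustment.

I'll regress ventricular volume on intracranial volume and take the standardized residual, V. For each protein, I'll fit ΔMD ~ Δprotein, then add ΔV using the same pairs, comparing slopes and confidence intervals. Substantial shrinkage would mean I can't separate the association from ventricular enlargement, though it wouldn't prove an artifact.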